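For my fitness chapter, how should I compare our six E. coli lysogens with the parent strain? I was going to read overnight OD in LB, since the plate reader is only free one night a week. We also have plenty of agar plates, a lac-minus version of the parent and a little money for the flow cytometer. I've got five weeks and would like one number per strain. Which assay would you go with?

I'd compete each lysogen against the lac-minus parent and count colonies. That gives one relative fitness value covering lag, growth and survival, can resolve differences of a few percent, and needs no reader. Overnight OD mostly measures yield and can miss substantial fitness differences.

1. Grow each competitor separately overnight in the assay medium, using six independent colonies per strain, split over three days.
2. Mix 1:1 and dilute 1:100 into fresh LB. Include the lac-plus parent against the lac-minus parent each time to measure the marker's effect.
3. Plate immediately and after 24 hours of shaking at 37 °C, on MacConkey lactose or LB with X-gal and IPTG. Aim for 100 to 300 colonies per plate, spreading 100 µl of roughly a 10,000-fold dilution at the start and a millionfold dilution at the end. Plate in duplicate and bracket the dilutions at first.
4. Calculate ln(final/initial density) for each competitor, correcting for dilutions, and divide the lysogen's value by the reference's. Normalise to the marker control and report the mean with a 95% confidence interval.

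The main catch is that released phage can kill or lysogenise the sensitive parent. In a pilot, spot each lysogen's filtered supernatant on a parent lawn, and test some final lac-minus colonies for the prophage by PCR. If infection matters, your number includes that advantage. To measure only the cost of carriage, use a resistant reference, such as a lamB mutant for phages using that receptor, with its own parent control.

Allow one week for the pilot, two for the assays and two for repeats and writing. If differences are tiny, extend to three daily transfers.

Flow cytometry is better for effects around 1%, but only worth it if you already have fluorescently marked strains. Use your reader night for full growth curves, which help explain any differences and provide maximum growth rate as a fallback. If any are K-12 lysogens of the O104:H4 Stx2a phage or a close relative, run the curves first. These can grow normally in LB, then lose most of their OD in stationary phase, probably through prophage induction. If yours do, mix exponential starters so the competition begins with similar live counts.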